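Seeing similar hatch rates in eggs from mutant flies and their inbred parent stock, a hasty reader would call the mutation harmless. But the parent stock can have its own defect, which apparently arrests embryos very early. Two different failures give similar totals, and the mutation's effect is hidden.

A background can also inflate an effect. In Vibrio fischeri made easier to pipette by deleting a polysaccharide gene, a regulator can seem to repress a promoter on which it normally has little influence. Nobody knows why. What these cases share is a pattern, in which a handy stock is trusted as neutral and changes the answer.

Worked case

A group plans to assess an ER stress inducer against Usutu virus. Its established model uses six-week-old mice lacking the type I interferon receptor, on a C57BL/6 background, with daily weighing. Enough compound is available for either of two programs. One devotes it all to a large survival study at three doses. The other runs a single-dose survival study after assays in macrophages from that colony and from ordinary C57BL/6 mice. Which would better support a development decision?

The first program draws all its evidence from a stock altered for convenience, and no amount of replication separates a stock's contribution from a treatment's. The knockout mice, like the inbred flies, could hide a real effect. As with the bacteria, sharing the deletion between groups is no protection. Three ineffective doses would look conclusive even if the drug worked in normal hosts.

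Choose the second program. An antiviral aimed at the host may need interferon signaling even when described as acting through ER stress. The evidence is limited and concerns dengue, so this remains a suspicion for Usutu virus. Confirm that wild-type macrophages support measurable replication, then calculate log10(vehicle titer / treated titer) for each genotype at nontoxic concentrations. Similar reductions would make a later animal failure more believable. A reduction only in wild-type cells means that efficacy should be sought in an interferon-competent system before the drug is dropped.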